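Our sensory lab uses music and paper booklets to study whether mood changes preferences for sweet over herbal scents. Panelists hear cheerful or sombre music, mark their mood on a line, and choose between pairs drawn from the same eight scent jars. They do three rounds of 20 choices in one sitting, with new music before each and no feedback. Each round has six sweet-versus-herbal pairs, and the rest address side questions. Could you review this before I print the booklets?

Print all 18 sweet-versus-herbal pairs in round one, with two fillers if you need them, and move the side questions later.

Your panelists keep choosing among the same stimuli without feedback. Under those conditions, a repeated induction can keep shifting reported mood while its effect on choices falls away. Using music and jars gives you no assurance of escaping this, and convincing marks on the mood line would not reveal it.

Suppose each round keeps half of the preceding round's effect. Your present booklet would capture (1 + 0.5 + 0.25)/3, or about 0.58, of the initial difference. Panel size scales roughly with the inverse square of that fraction, so you would need about three times as many people.

Register the round-one group difference as your main test, and interpret weak effects on the later side questions cautiously.

The evidence for this fading is limited, and its rate with music and scents is uncertain. To check it, pilot booklets with the key pairs counterbalanced across rounds, and plot the group difference in sweet choices for each round.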